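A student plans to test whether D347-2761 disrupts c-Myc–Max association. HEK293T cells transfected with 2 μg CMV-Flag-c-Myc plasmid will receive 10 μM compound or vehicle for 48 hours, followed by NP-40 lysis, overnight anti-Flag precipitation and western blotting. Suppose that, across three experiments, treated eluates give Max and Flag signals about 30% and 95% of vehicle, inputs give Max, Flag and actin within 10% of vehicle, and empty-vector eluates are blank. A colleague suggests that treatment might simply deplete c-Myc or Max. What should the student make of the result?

The result supports the conclusion that D347-2761 treatment reduces the association of Max with c-Myc in these cells. Normalized to the bait recovered, co-precipitated Max is about 0.30/0.95, or 32% of vehicle, a fall of roughly two-thirds.

Could 48 hours of treatment simply have depleted one partner? c-Myc turns over quickly, so its level could easily change in that time. However, to explain this result, depletion would have to remove a large share of either protein, and that would be visible in the blots. Input Flag and Max are both within 10% of vehicle, with matching actin, and the beads recovered almost the same amount of Flag-c-Myc. Nearly the same quantity of bait, from lysates containing nearly the same quantity of Max, therefore brought down far less Max. Differences of 5–10% cannot reasonably account for a 70% loss. The blank empty-vector eluates also show that Max recovery depends on the bait, and the pattern holds across three experiments.

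The student should report the Max-to-Flag ratio for each experiment alongside the inputs and the empty-vector control. The appropriate statement is that 10 μM compound for 48 hours markedly reduces c-Myc–Max association without appreciably changing the abundance of either protein, as expected of a compound that disrupts the dimer.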